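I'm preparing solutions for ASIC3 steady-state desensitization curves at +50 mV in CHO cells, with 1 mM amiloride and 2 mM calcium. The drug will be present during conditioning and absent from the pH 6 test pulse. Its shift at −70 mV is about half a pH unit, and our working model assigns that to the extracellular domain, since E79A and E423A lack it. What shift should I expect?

Many people would worry about amiloride blocking the test current, but you leave it out of that pulse.

I would look instead at your model, which locates an action by the substitutions that abolish it. A stretch of protein seldom has only one duty, so a lost response may reflect damage that nobody intended. In a secretory protein, mutations aimed at an export motif can also stop a neighbouring site from receiving its sugar, possibly because the transferring enzyme recognises it poorly. Any secretion defect then has two candidate explanations.

Your mutants have two as well. They move the drug-free midpoint by 0.5–0.9 units, so they may disrupt desensitization while still binding amiloride. If you take them as proof of a site outside the membrane field, you will predict an unchanged shift at +50 mV and be about fivefold too high.

Expect only about 0.1 unit. The shift nearly vanishes at positive voltage, where block weakens, probably because the charged drug hinders desensitization from within the outer pore. Make solutions every 0.05–0.1 unit around pH 7.1, keeping some more acidic ones, and run concurrent −70 mV curves with the same pipette solution. Measure the decay time constant and the pH 7 to pH 6 current ratio separately at each voltage. Amiloride's effects on those persist, so neither can stand in for the midpoint.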